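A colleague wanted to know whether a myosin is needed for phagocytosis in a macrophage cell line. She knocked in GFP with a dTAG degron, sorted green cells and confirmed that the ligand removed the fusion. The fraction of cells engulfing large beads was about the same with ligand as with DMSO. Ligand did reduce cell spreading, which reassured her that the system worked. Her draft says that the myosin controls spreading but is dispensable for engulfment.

The engulfment claim is not yet supported. The GFP fusion may retain enough activity for spreading but too little for swallowing large beads. In that case the DMSO cells already have the engulfment defect, and even complete degradation adds nothing. A response in one assay does not validate the line for another.

She should repeat the bead assay with the untagged parent and the tagged line, each with and without ligand, in at least three biological replicates. Calling the untreated parent P, tagged DMSO cells V and tagged ligand-treated cells I, the tagging cost is 1 − V/P and the depletion effect is 1 − I/V. Ligand should leave the parent unchanged.

If V matches P, her line can stay. If V is well below P and I resembles V, she should rebuild with only a linker, the degron and HA, which was the better starting design for this question. She can enrich with a separately expressed drug marker, genotype clones and follow depletion by HA immunoblot. The replacement needs the same parental check, because a smaller tag is no guarantee.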